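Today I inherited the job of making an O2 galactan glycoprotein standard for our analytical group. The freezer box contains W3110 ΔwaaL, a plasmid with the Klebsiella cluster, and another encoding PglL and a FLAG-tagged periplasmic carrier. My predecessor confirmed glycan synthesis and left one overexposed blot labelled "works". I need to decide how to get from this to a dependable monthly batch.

Ordinarily I would accept the strain and optimise induction, but that assumes a host without O-antigen has no O-antigen genes that matter. W3110 keeps most of them, and they can cost a system like mine most of its product. Other systems tolerate them, so I will measure first, dividing ladder by ladder plus unmodified band on an unsaturated FLAG blot. High conversion means the strain stays. Low conversion means I try knocking out wbbH through wbbL, with wecA intact. Matched cultures, judged on both conversion and purified sugar per litre, will then settle which host I use.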